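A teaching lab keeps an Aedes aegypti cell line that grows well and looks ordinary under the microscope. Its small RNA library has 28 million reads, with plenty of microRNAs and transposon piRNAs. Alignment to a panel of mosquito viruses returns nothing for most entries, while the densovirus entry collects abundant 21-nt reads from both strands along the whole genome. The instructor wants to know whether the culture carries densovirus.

The usual approach reads infection off the library, and its flaw is that infected cells sometimes yield no viral small RNAs. Follow how reads arise. A virus makes RNA, the host dices it, and the sequencer counts the pieces. If processing fails, the library is blank despite infection, and only PCR or RT-PCR can decide.

Here, processing plainly occurred. Reads of 21 nt from both strands point to diced double-stranded RNA, and genome-wide coverage argues against an integrated fragment. The ordinary reading therefore holds, and the instructor should treat the culture as carrying densovirus.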